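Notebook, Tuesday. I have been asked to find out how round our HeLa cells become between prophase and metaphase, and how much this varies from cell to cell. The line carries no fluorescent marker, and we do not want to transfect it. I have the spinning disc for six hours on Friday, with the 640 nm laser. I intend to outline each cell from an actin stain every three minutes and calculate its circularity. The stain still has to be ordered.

My stain must leave the outline alone, which rules out my first thought, SiR-actin. It stabilises filaments, and even 100 nM for six hours can give HeLa cells blebs and aggregates. With verapamil, blebs can appear within an hour, and I would mistake them for poor rounding. I will order the weaker-binding SiR-XActin, add 1 µM about two hours ahead, omit verapamil and image without washing. The evidence is mostly qualitative and comes from its developers, so I will first compare stained and solvent-only cells in transmitted light for eight hours.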